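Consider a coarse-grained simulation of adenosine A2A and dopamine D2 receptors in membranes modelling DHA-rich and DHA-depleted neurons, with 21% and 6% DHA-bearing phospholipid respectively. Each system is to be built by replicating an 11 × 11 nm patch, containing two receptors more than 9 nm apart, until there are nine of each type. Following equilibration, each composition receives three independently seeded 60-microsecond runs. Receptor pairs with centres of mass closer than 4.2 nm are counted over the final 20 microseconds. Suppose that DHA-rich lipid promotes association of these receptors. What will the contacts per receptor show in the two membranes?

Each receptor begins as a monomer in a crowded membrane. Nine patches give a box of about 33 × 33 nm containing 18 receptors, or roughly 60 nm² each. Neighbours, including those across patch boundaries, are only a few nanometres from contact. With a rough diffusion coefficient of 1 nm² per microsecond, first encounters should take several microseconds. A receptor then has to turn and shed intervening lipid before settling against a partner. Once bound, it will seldom leave, because coarse-grained protein contacts commonly outlast runs of this length.

The main risk is therefore that both membranes reach the same ceiling before counting starts at 40 microseconds. That would require assembly to be nearly complete even in the depleted membrane. Losing most monomers is only the first stage, however. Dimers and short chains move and rotate more slowly, become farther apart, and must meet at exposed faces to add contacts. This stage should continue for tens of microseconds or longer. Saturation is thus likely to narrow the difference without erasing it.

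The same persistence limits the interpretation. A receptor in the final window mainly records the encounters it has already had. DHA could raise the count through faster diffusion and rotation, through more favourable association, or through both. Without repeated separation and rebinding, these contributions cannot be distinguished by the count alone.

Under the stated supposition, the DHA-rich membrane should show modestly more contacts per receptor. As a rough estimate, both systems will have around one to two neighbours per receptor, with a difference of tens of percent at most and the depleted membrane lagging behind. Plotting contacts over the full runs should show the lead developing. The result supports greater association within 60 microseconds, but does not establish a higher equilibrium affinity or more oligomers in neurons at steady state.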